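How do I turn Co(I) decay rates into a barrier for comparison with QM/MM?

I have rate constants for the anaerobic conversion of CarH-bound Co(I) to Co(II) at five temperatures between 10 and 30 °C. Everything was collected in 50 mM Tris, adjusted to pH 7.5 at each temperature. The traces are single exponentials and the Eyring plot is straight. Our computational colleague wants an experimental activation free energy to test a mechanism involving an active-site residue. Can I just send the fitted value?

Hold off until you have compared buffers. Your colleague is modelling a reaction within the protein, but CarH-bound Co(I) decays faster in Tris than in phosphate. Your barrier may therefore largely describe a process missing from the calculation. A buffer in large excess can give single exponentials and a straight Eyring plot, so neither validates the interpretation.

Here is what I would do.

1. Move the protein into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, by thorough buffer exchange. Diluting your stock tenfold is insufficient, as 5 mM Tris would remain.

2. At one temperature, measure it side by side with a Tris sample. Equalise pH, ionic strength, degassing and illumination.

3. Track both 388 nm, for Co(I), and 475 nm, for Co(II). Obtain k from A(t) = A∞ + ΔA·exp(−kt), provided the traces remain exponential.

4. Spike phosphate samples with increasing Tris, and also vary the phosphate concentration, keeping pH and ionic strength fixed. Any component that raises k as its concentration increases is implicated. Phosphate is only presumed to be more inert.

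5. Check by EPR that Co(II) builds up in timed, frozen aliquots. A superoxo signal or Co(III) absorbance at 352–359 nm suggests air. Stable Co(II) counts against a serious leak, though it cannot rule out trace oxygen.

6. Repeat the temperature series in phosphate, and calculate ΔG‡ = RT·ln[kB·T/(h·k)], with k in reciprocal seconds and kB and h the Boltzmann and Planck constants.

Send that value as an apparent barrier, together with buffer, concentration, pH and temperature. The phosphate lifetime is still a lower bound, so the barrier for a protein-only route could be higher.

Don't try to rescale the old rates, because no general correction factor exists. The evidence is thin, and it does not establish whether Tris reacts directly, carries an impurity or alters the protein.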